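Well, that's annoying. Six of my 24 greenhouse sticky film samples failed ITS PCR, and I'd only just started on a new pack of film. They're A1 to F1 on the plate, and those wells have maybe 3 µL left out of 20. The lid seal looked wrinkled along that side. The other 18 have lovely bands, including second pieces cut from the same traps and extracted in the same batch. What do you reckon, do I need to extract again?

No, just repeat the PCR on those six extracts. The seal almost certainly lifted along that edge and the reactions evaporated, and going from 20 µL to 3 is plenty to kill them. The new film is in the clear, since pieces from the same traps amplified well.

1. Set up fresh reactions with your usual template volume and cycling, plus one extract that worked and a no template control. Topping up the dried wells isn't worth trying.
2. Use capped strip tubes or the middle of a plate. With strips, put empty ones on the opposite side of the block so the lid presses evenly.
3. If you use a plate, press a fresh seal down with an applicator, especially around the rim, and spin briefly.
4. Check that the heated lid is snug and at about 105 °C, then look at the volumes when the run ends.

If the same side dries out again despite a good seal, suspect a warped plate or uneven lid pressure and try another cycler. If a sample keeps its volume but still gives no band, run it neat and at 1:10 to check for inhibition. I'd only extract again if both fail, and even then you may already have what you need from that trap's second piece.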